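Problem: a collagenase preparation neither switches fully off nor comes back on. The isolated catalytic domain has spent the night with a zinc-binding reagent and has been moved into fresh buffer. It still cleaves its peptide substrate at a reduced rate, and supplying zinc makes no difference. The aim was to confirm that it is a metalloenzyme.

Check which reagent you used before adding more zinc or extending the treatment.

**If it was 1,10-phenanthroline,** the loss may be permanent. The collagenase T peptidase domain does not recover from it even with zinc and calcium together. Treat a new aliquot with 10 mM EDTA overnight at 4 °C, then desalt.

**If it was EDTA,** calcium is probably missing too. In 250 mM Tricine, 400 mM NaCl, pH 8.2, give separate portions nothing, 10 µM ZnCl₂, 10 mM CaCl₂, or both for 30 minutes at 4 °C. Assay in matching buffers and normalize to mock-treated enzyme given both. Only the combination should help much, raising activity roughly fourfold.

**If the leftover activity worries you,** remember that a sizeable remainder is normal after overnight chelation. Include a stripped sample with 1 mM EDTA in the assay to see the lowest baseline.

Experience is not uniform across labs, and many zinc proteases do recover after phenanthroline. Test both chelators with all four additions and keep whichever allows better recovery.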